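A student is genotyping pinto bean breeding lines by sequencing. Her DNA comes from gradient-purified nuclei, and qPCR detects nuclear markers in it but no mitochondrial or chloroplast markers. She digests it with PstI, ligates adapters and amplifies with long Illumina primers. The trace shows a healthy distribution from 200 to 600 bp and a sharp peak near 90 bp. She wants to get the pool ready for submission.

1. How does a trace with these two features arise?

Restriction fragments of many lengths receive adapters and amplify into the broad distribution. A sharp peak represents products of nearly one length. Short ones amplify efficiently, whether they begin with primers copying each other or with primers binding an unintended template.

2. Is a plant template the likely source here?

No. When bean PstI libraries are made from total DNA, a dominant 90 bp product probably depends on mitochondrial DNA, apparently through partial primer matches. Her purified nuclear DNA has no detectable mitochondrial template, so ordinary primer dimer is the sensible reading. Amplified adapter dimer would usually run nearer 125 to 130 bp.

3. What should she do before submitting?

She should carry out the usual cleanup by gel-selecting about 200 to 500 bp, checking that the short peak is gone and quantifying the recovered pool. A water blank can confirm that the reagents generate the product. Extracting again with a detergent wash would gain her nothing.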